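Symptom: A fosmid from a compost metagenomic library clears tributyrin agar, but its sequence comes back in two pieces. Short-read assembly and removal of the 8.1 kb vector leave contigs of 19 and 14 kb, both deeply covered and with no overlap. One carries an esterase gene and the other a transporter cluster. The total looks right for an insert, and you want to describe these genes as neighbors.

Such data arise when one insert assembles incompletely, or when ligation builds a circle containing two unrelated inserts alternating with two complete vectors. Short reads merge the identical vectors, and trimming hides the junctions. Length cannot decide here, because both circles, about 41 and 49 kb, fit lambda's packaging range of roughly 38 to 52 kb.

Restreak the clone and assemble long reads with the vector retained, requiring reads that cross each backbone into unique DNA on both sides. Confirm the map by restriction digestion. Until then, report linkage and shared origin as unknown.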